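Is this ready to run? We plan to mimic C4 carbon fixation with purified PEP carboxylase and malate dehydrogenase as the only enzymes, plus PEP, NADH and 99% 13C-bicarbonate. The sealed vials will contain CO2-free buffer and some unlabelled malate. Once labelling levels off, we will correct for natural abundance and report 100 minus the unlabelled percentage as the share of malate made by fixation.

Dilution by atmospheric CO2 would be most people's concern, but your sealed vials and buffer cover that.

You are attributing a whole signal to one source, which misleads when there is a second. Metal counted in peptide aggregates, for instance, can overstate binding, probably because salt accumulates there too. In leaves, slowly labelled non-photosynthetic malate probably inflates the plateau in a comparable way. Results there are mixed between labs, so leaf workers should check that upper bound against a regression of unlabelled malate on unlabelled aspartate over the first 20 s.

But that requires other metabolism to carry label into other malate. Your vials have one carboxylase and one well-mixed solution, so each labelled malate represents a fixation event, however late it occurs. Run it as written, and use the plateau.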